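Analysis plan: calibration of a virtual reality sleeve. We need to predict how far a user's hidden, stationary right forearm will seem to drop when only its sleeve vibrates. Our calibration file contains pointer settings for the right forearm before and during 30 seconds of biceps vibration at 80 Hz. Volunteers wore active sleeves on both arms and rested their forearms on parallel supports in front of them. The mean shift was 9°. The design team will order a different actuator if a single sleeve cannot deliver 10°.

We will postpone the actuator decision, because the file describes two sleeves acting together. Although only the right arm was judged, vibrating a parallel left arm reduces the illusion by about 2–3°. A single sleeve might therefore already meet the target. That size is not well established across populations, so we will measure it instead of adding a fixed correction.

1. We will always vibrate the right biceps, crossing left vibration on or off with the left forearm parallel or rotated outward 90° at equal elevation.
2. Each condition will have at least three randomised repeats. Trials will start with a three-second flexor contraction of both arms at 30–50% effort, and rests will last until baselines recover.
3. With angles measured above horizontal, the illusion will be the baseline setting minus the vibrated setting.
4. We will subtract each volunteer's two-sleeve illusion from their one-sleeve illusion in each posture, and test the posture-by-vibration interaction with repeated measures. Rotation should nearly eliminate the difference.

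The purchase decision will use the one-sleeve mean and confidence interval in the intended playing posture.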